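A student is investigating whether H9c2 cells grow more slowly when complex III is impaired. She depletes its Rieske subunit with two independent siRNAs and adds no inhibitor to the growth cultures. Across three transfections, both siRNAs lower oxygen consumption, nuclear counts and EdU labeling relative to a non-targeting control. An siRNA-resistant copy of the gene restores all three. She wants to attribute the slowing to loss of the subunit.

Question 1. What is the usual reading, and when does it fail?

Reproducible slowing is credited to the intended target. With high-dose antimycin A, this can fail because one lot of the fermentation mixture may arrest cells that other lots spare, despite similar oxidative stress.

Question 2. Does she need to compare antimycin lots?

No. Her phenotype comes from gene silencing, so no antimycin preparation could have caused it.

Question 3. How should she proceed?

She should compare growth with controls as usual and report her conclusion, which two siRNAs and rescue support.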